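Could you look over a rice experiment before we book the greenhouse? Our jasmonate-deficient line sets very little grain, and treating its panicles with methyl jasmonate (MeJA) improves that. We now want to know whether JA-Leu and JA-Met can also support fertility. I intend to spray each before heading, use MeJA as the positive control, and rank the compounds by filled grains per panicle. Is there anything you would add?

Add JA-Ile, and get it working before you rank anything. In jasmonate-deficient Arabidopsis, spraying this active hormone restores almost no fertility, although MeJA works well. Poor access to enclosed anthers is the suspected reason. I cannot say that rice behaves alike, but if it does, your ranking could simply reflect penetration.

1. Compare vehicle, MeJA and JA-Ile on at least six plants each, isolating the MeJA group. The Arabidopsis starting conditions are 0.1% Tween-20, 440 µM MeJA and 500 µM JA-Ile, given daily for two weeks. Adapt the timing to panicle development.
2. Should MeJA fail, troubleshoot the plants and treatment. Should JA-Ile alone fail, explore application inside florets, or measure COI1–JAZ binding with several rice JAZ proteins. Both need validation.
3. When JA-Ile restores grain set reproducibly, apply your candidates exactly that way, retaining every control. Record how many plants respond as well as their grain counts.

Panicle extracts cannot replace this check, because they include material that never reached responsive cells. Remember too that a successful candidate may have been converted to JA-Ile.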